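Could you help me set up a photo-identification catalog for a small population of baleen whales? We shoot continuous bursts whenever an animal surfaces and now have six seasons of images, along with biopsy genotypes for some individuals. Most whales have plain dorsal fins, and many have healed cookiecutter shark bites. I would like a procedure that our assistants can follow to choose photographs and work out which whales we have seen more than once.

Healed cookiecutter bites are depressions, and they can be easier to read obliquely, probably because shading brings out their shape. The customary demand for a close, broadside fin would throw such views away. You could then catalog one whale twice and overestimate the population.

1. Save every frame with readable fin or body detail, including distant, approaching, departing, and finless views. This step matters most. Save clear pictures of unmarked whales too.

2. Sort by surfacing and then by animal. Pick the best image of each body region for each side and angle. Do not treat oblique and broadside images as duplicates.

3. Grade body marks by adding focus (1 excellent, 4 moderate, 9 poor) to contrast (1 ideal, 3 reasonable, 9 poor). Call 2–4 excellent, 5–7 good, 10 fair, and 12 or more poor.

4. Make a separate fin grade by adding angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed) to that sum. Here 4–6 is excellent, 7–9 good, 10–11 fair, and 12 or more poor. Even a perfect oblique image totals 12, so this grade must never eliminate scar pictures.

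5. Enter view, mark type, body location, and scar count in a searchable table. Each match needs two examiners in agreement, at least one conspicuous feature, and multiple body marks if the fin is plain.

6. Test your limits, because neither the best angle nor the gain has been measured. Track known scars through several surfacings to see where they stop being readable, and count confirmed matches in a subset with and without oblique frames.

7. Verify identities against your genotypes. Scars can last years, but loss rates are unknown, so check persistence on whales with distinctive fins.

8. For capture-recapture estimates, draw a separate subset under uniform quality criteria that ignore how well marked each whale is.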